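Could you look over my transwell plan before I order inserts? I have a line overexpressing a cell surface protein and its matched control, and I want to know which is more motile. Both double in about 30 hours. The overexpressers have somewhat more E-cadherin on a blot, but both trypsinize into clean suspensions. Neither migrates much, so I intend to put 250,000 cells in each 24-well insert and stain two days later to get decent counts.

I would use far fewer cells and stop much sooner. The extra E-cadherin suggests that your overexpressers may be stickier. At your planned load they will touch as they settle, however clean the suspension, and can keep each other from crossing. That could make a gain in motility look like a loss.

1. Set up each line at 20,000 cells per insert, with a parallel set at 200,000.
2. Try fixing both lines after 4, 8 and 16 hours. These are starting guesses, and a control-only pilot would miss the problem.
3. Look at the top of every membrane before wiping it. Choose the first time with countable migration and mostly separate cells in both sparse sets.
4. If few cells cross, score the full membrane and use more inserts before raising density or duration.
5. Divide test counts by control counts for each density and time, then compare densities at the same time.

Dense assays do not always mislead, and matching ratios would be reassuring. If the ratio shifts, show both without pooling, and base your claim about individual motility on the sparse inserts.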